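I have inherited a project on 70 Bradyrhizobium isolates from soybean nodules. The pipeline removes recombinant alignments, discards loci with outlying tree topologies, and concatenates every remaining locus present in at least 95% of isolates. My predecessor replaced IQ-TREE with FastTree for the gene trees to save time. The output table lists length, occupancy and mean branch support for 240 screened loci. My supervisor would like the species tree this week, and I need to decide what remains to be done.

The change of program makes me pause over that support column. FastTree's SH-like values tend to sit well above IQ-TREE's SH-aLRT values, even on a common scale. That causes trouble when loci must clear a mean-support threshold chosen for IQ-TREE, because nearly all of them may then get through. In such a pipeline I would go back to IQ-TREE in fast mode or recalibrate the threshold against it.

But what actually decides inclusion here? The rules use recombination, topology and occupancy. Mean support is printed in the table, and no step acts on it. There is therefore no support threshold to recalibrate, and the higher values give me no reason to rebuild the gene trees.

I will carry on as planned. I will apply the 95% occupancy rule, concatenate the qualifying alignments, and infer the species tree in IQ-TREE with model selection and several independent searches. In the methods, I will list the three selection rules and say that FastTree produced the gene trees.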